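**Measuring PTEN oxidation on non-reducing blots after S-nitrosocysteine**

In rat aortic smooth muscle cells treated with S-nitrosocysteine, the reduced PTEN band fades with dose, but the oxidized form is poorly detected, at least with one rabbit monoclonal antibody. The usual ratio, oxidized/(oxidized + reduced), assumes that both forms are detected equally, so here it underestimates oxidation. The size of the error is not established. As an illustration, if oxidized protein were detected one-tenth as well, 60% oxidation would read as 13%.

**Why the band fades**

The protein is still there, reversibly oxidized: treating the lysate with DTT restores the reduced band. Ascorbate, which reduces S-nitrosothiols, does not. Likewise, DTT but not ascorbate reactivates purified PTEN inhibited by S-nitrosocysteine. This points to a disulfide rather than a stable S-nitrosothiol.

Why the oxidized form is poorly detected is unsettled. Oxidation may mask the epitope, or may produce complexes that smear or transfer poorly. The approach below works either way.

**What to do**

1. Split each SDS lysate, including untreated controls, into no-reductant, ascorbate and DTT aliquots. A workable condition is 20 mM of either reductant for 30 minutes at 25°C with shaking. This recipe leaves thiols unblocked at lysis, so it cannot show that the bond formed in the cell. If you alkylate at lysis, remove the excess before reducing.
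2. Quench with non-reducing sample buffer containing 100 mM maleimide. Blot equal loads on one gel and view the whole lane.
3. In the no-reductant lanes, measure loss of the reduced band relative to untreated cells. This is a workable index of oxidation, not a calibrated oxidized fraction. Normalize to an independent loading measure, such as total protein. Never use the summed PTEN bands, because that sum shrinks as protein escapes detection.
4. Check that DTT restores the signal to the control level at each dose. If it does not, look for protein loss, irreversible oxidation or incomplete reduction.

Before relying on a negative ascorbate result, confirm that your treatment reduces a known S-nitrosothiol.

**Where it applies**

Not every oxidized protein drops from view: disulfide dimers of PKG1α and PKA's type I regulatory subunit are visible in the same cells. The problem is established only for this antibody (RRID AB_390810). Other PTEN antibodies, cell types and oxidants remain open, so check your own combination.

Decide by comparing the summed PTEN bands in each no-reductant lane with the DTT-treated signal. If they match at every dose, keep the usual ratio. If they fall short and DTT restores the signal, report loss of the reduced band.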